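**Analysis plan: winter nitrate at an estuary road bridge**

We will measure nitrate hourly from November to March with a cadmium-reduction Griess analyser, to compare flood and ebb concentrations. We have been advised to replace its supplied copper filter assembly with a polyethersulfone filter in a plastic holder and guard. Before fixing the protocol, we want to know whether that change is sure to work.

With a copper filter, estuarine readings lose a fifth to most of their signal, although standards pass and tidal cycles look convincing. The field bias is established in one estuarine system, and we will not assume that ours differs. It tends to worsen with salinity, so it would distort the contrast between flood and ebb.

Yes, the change removes this bias. Whatever the underlying chemistry, it takes away the copper responsible, and a copperised cadmium column reads normally behind a copper-free intake. What it does not promise is freedom from fouling, for which we will try regular filter replacement and adjust the interval as needed.

We will fit a 0.45 µm polyethersulfone syringe filter and keep copper alloys and paints away from the inlet. Before deployment, we will measure fresh high-tide and low-tide water in triplicate against an independent, copper-free analysis, and service the analyser if they disagree. Any earlier bridge records obtained through copper will be flagged, with no fixed correction. The flood and ebb comparison will use only data from the plastic intake.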